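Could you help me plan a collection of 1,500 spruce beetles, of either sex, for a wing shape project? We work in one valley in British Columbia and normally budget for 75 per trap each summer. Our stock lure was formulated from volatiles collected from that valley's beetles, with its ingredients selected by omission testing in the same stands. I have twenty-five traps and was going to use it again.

Keep your stock lure. Reformulation pays when a bait fails to reflect the pheromone of the population being trapped, as can happen with broad regional products built around a traditional ingredient. Yours was derived from the valley's own beetles, and the effect of dropping ingredients has already been examined where you will collect. That source of lost catch is absent.

Plan on 1,500 / 75 = 20 traps, and deploy the other five as a margin. Place them in infested mature spruce, empty them regularly, and identify the specimens as usual.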